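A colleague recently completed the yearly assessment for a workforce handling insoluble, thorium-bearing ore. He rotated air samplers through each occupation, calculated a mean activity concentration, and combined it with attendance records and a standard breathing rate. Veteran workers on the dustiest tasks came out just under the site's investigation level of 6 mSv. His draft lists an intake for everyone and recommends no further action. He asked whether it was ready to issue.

The recommendation is premature. Occupational averages describe what filters caught on some people, and individual intake can be severalfold greater. The veterans need an independent measurement.

Where predicted signals exceed detection limits and background, obtain repeated 24-hour urine thorium results, ideally alongside lung counts. Subtract the values for unexposed controls. Use current ICRP models to predict the same measurement after inhaling 1 Bq/day throughout each worker's service, specifying slow (Type S) absorption, nose breathing and the measured particle size. The net result divided by that prediction is intake in Bq/day. Compare it with air records for the whole period, and test other model assumptions, since particle size and mouth breathing can move inferred intake two- to threefold.

Keep air sampling for everyone, but confirm that the heads collect coarse particles, correct for alpha absorption in the deposit, check that people sharing a title share an exposure, and allow 1.7 m³/h for heavy tasks.

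Persistently higher bioassay results call for investigation and individual reassessment. Uncredited respirator use cannot explain them, because it lowers actual intake. Support for the size of the shortfall comes from one industry, so do not simply scale up the table.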